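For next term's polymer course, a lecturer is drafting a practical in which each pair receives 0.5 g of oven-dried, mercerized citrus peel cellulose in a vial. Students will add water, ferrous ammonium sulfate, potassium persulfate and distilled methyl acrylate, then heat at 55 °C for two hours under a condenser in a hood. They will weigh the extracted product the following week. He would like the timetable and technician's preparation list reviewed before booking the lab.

The preparation list needs one more job, which is to start the fiber stirring in water the previous day. As drafted, students can expect about 2% gain, or 10 mg, an amount easily lost on a filter. Following a 24 h soak, the same cellulose gains over 80%, or more than 400 mg.

The technician should set up one flask per pair, with 0.5 g in 100 mL of water, stirring slowly at room temperature. Students warm that flask to 40 °C, stir with equimolar iron and persulfate for 10–15 min, and slowly add monomer to 0.24 mol/L before heating. The salt dose needs settling in a rehearsal, beginning at a few millimolar each.

Gas lines would complicate the class without improving this reaction on soaked fiber, and lowering the iron would not help either. Keep both hours of heating, because stopping after one forfeits most of the graft. The intervening week accommodates the 72 h acetone extraction and drying.

Book the stirrers from 24 h before class, and hand out soaked suspensions in place of the vials.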